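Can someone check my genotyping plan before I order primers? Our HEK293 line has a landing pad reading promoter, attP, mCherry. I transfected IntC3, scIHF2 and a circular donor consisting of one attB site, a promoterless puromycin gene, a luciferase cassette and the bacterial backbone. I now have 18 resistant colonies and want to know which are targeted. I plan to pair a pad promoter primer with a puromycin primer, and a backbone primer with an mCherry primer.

**Best answer:** Those are the right pairs. You would need a different map if the donor carried attL as well as attB, because IntC3 then tends to join genomic attP to attL and insert the whole plasmid, which an attB junction screen misses. Your plasmid has attB as its only att site, so that competition cannot occur.

Open the circle at attB as usual. The locus should read promoter, attR, puromycin gene, luciferase, backbone, attL, mCherry. Your two reactions span its two ends, so order the primers and sequence both products.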